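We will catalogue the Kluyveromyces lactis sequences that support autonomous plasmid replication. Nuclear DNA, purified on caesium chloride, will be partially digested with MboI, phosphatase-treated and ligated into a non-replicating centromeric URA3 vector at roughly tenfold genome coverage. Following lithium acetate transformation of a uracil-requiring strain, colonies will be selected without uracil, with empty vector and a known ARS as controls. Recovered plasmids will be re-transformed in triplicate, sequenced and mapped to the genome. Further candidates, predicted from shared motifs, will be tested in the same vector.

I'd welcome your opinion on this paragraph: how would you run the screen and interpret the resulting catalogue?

The selection fits the aim. A centromeric URA3 vector that cannot replicate should give abundant transformants only when its insert supplies ARS activity. Occasional integrants will also grow, but the empty vector measures that background, and plasmid recovery followed by re-transformation removes them.

One might ask whether a fragment that works on a plasmid also fires in its chromosome, where local chromatin or an earlier fork from a neighbour can keep it silent. Some probably fire rarely. That would matter if you were claiming to map chromosomal origin usage, but you are cataloguing sequences that support plasmid replication, which is exactly what the assay measures. A chromosomally dormant ARS is still a correct entry.

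In practice, I would clone into a BamHI site, calculate coverage from insert-bearing clones, and run both controls with every transformation batch. Recover plasmids through E. coli and accept those that give high-frequency transformation in all three repeats, with colonies that regrow without uracil. Merge overlapping inserts into loci, using their shared interval to narrow down each element, and keep sequencing until new loci become uncommon. Apply the same criteria to motif predictions, recording which route found each ARS.

The design is sound, and I would run it as proposed. The result will be a catalogue of mapped, functionally verified K. lactis sequences that support autonomous plasmid replication.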